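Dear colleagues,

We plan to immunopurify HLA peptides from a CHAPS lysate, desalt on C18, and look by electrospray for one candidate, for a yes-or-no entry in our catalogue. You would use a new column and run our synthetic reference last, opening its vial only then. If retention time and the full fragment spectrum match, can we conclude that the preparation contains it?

Reply: Contamination by the reference is the usual objection, but its vial stays sealed until your sample has been run.

Your preparation may well bring other substances to the detector, rather as blood culture DNA stripped of human material can disable sequencing nanopores, probably through contaminants. With HLA peptides, C18 can lose hydrophilic species and let through detergents that probably weaken ionisation. Hydrophilic interaction cleanup is meant to reduce those misses.

Such effects mislead when a conclusion rests on a signal's size or absence. Yours would rest on a spectrum actually obtained, and neither loss nor suppression can manufacture matching fragments. So yes, a match would establish presence. Desalt on C18 as planned, and record the candidate as detected.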